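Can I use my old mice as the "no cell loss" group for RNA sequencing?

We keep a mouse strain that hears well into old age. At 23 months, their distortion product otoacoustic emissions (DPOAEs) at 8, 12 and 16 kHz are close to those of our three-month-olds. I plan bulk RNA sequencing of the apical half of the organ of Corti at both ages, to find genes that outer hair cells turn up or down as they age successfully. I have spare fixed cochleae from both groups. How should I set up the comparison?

Most people would first compare old with young tissue and read any fall in outer hair cell transcripts as downregulation, trusting the emissions to show that the cells remain. But old, well-hearing mice can keep nearly youthful DPOAEs with roughly half to three quarters of those cells missing at the nominally matching place. Loss can begin in the apex, exactly where you plan to dissect. Your downregulated genes could simply reflect fewer cells.

Count the cells before you sequence.

1. Use your spare young and old cochleae, preferably from recorded ears. Add a middle-aged group if possible, since apical loss can appear by ten months.
2. Label whole mounts with phalloidin and an antibody to myosin VI.
3. Image from apex to base, recording distance from the apex. Cover the region you will sequence and each tested frequency place. A healthy base cannot vouch for the apex.
4. Count inner and outer hair cells separately along 100 micrometer lengths, adding fields wherever loss is patchy.
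5. Calculate percent survival as 100 × old density / mean young density, using the same place and strain.
6. Compare survival with amplitude change at each frequency. If they disagree, check the frequency map and neighboring fields, but do not discard low counts because the emissions look good. Lower stimulus levels may expose a deficit, and scanning electron microscopy can show the survivors' bundles.

If apical counts match the young ones, your "no cell loss" label is justified. If they are much lower, bulk expression mixes changes in cell number with changes within cells. Consider profiling isolated outer hair cells instead, and describe them as survivors.

The evidence for the size of this mismatch is narrow, so it cannot supply a correction factor. Your own counts will show whether your strain is affected.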